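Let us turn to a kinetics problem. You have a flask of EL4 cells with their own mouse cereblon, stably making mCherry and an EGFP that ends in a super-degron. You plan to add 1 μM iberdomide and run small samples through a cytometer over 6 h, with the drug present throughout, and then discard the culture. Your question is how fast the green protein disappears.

With this reporter, the choice between 10 nM and 1 μM matters little for the speed of loss and a great deal for what happens after washing. Remove 0.1 or 1 μM, and fluorescence rises at three hours, then falls at six. Remove 10 nM, and it returns to about seventy percent and holds. So whenever you need the protein back, you should think of the low dose.

Now look at our plan. Does any cell have to recover? No, the drug stays in until the last reading. The trouble belongs to a stage that this experiment doesn't contain, and you can measure decay in the ordinary way.

First, divide the culture between two flasks and take a starting reading. Run nonfluorescent cells too, so that you know the background.

Second, add iberdomide to one flask and the same amount of solvent to the other.

Third, sample frequently at the beginning, say every ten to fifteen minutes for two hours, and then hourly. The half-life is on the scale of tens of minutes, so hourly readings alone would miss most of the decline. Read each sample promptly, because degradation continues in the tube.

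Fourth, gate on live single cells, subtract background, and express the green signal as a fraction of vehicle. Inspect mCherry on its own to make sure the cells aren't losing fluorescence generally.

Finally, fit an exponential with a floor, F(t) = c + (1 − c)exp(−kt). You need that floor because some five to ten percent of the signal will remain. The time taken to get halfway to it is ln(2)/k.

The concentration you proposed suits the question you are asking, so run the experiment at 1 μM.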